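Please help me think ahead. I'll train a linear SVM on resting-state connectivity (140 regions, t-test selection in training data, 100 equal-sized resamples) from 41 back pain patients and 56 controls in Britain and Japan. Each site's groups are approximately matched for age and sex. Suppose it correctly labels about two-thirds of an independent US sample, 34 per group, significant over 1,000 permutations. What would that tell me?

The detail I notice is that the groups are only approximately matched for sex. Sex can be decoded from resting connectivity, so could the classifier be using it as a stand-in for pain?

For that to explain your result, sex would have to predict diagnosis in training, and then do so strongly, in the same direction, in the US sample. With equal test groups, even a perfect sex detector would need something like two-thirds women in one group and one-third in the other to score 67%. That is about 23 versus 11 of 34, far from approximate matching. A difference of two or three people would yield only about 53–54%, and your t-tests would have little reason to select sex-related connections in the first place. Sex imbalance is too small to account for the result.

You would have evidence that resting connectivity carries a pattern associated with back pain that generalises to new people, scanned at a different site in another country. Feature selection stayed within the training data, so the US accuracy is a fair estimate, and the permutation test indicates that it is unlikely to be chance.

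About 45 correct out of 68 gives a rough 95% interval of 55–77%. That is a real but modest ability to distinguish patients from controls, useful as a research marker, although with one person in three misclassified it falls short of a diagnostic test.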